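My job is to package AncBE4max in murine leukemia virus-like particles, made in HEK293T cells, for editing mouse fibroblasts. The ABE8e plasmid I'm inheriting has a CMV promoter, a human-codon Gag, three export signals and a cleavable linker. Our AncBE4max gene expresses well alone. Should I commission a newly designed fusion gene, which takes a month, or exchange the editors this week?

An exchange means accepting whatever sits upstream in the reading frame, and a leading segment that expresses badly can leave the whole fusion in short supply. That is a real risk with Gag in its native viral codons. Less AncBE4max reaches the particles, and the deaminase gets the blame, even though the backbone works with ABE8e.

For that to happen here, the viral codons would have to be present, and this Gag is already humanized. The mouse recipients don't change anything, because they receive finished protein from human producers. A month of synthesis would buy what I already have.

I'll exchange the editors, keep the signals and linker, verify the plasmid by sequencing, and go on to the ordinary dose curve with our usual helper.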